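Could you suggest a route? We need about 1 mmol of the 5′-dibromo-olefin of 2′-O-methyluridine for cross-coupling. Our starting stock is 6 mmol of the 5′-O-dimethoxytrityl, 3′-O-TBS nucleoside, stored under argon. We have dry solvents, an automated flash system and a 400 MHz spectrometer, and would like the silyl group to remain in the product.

Any route through the aldehyde will put a reactive center on a substituted ring, with an unprotected neighbor attached nearby. Substituents bias ring shape, and some shapes can let an intermediate be captured by its own molecule.

Your 2′-methoxy favors the C3′-endo form, which is thought to let uracil reach the 5′-aldehyde. With the 3′-O-TBDPS compound, the oxidation and CBr₄/PPh₃ sequence used for thymidine gives mainly a polar dead end. Your TBS version probably behaves likewise, although I know of no report on it, so you could lose most of the stock.

I would benzoylate N3 before uncovering the 5′-hydroxyl, starting with a 0.3 mmol pilot. Stir with benzoyl chloride (1.5 equivalents) and diisopropylethylamine (1.8 equivalents) in pyridine for 3–4 hours. Work up, then detritylate with 3% trichloroacetic acid and triethylsilane in dichloromethane. TBS is more acid-sensitive than TBDPS, so follow this by TLC and wash with bicarbonate as soon as the trityl is off.

NMR should show the TBS intact, no imide NH, and a benzoyl carbonyl near 168–170 ppm. Then oxidize with IBX behind a shield, and add the crude aldehyde to premixed CBr₄/PPh₃. The TBDPS series gives 50–55% over those two steps, but use your pilot's yield to size the main batch.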